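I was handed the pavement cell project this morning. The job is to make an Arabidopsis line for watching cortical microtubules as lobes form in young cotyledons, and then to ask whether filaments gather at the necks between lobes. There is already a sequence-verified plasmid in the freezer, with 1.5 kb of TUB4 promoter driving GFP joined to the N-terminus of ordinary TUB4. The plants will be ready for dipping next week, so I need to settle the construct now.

Is there any reason to alter this plasmid? I know that the fusion performs badly in roots, where it sits in the cytosol, and for root work I would change Thr166 to alanine. But all my images will come from cotyledons. Aerial tissues incorporate the wild-type fusion, so I will use the plasmid as it is and dip on schedule.

I will keep the native promoter, as 35S would risk stunted or dying seedlings. Once I have about ten independent lines, I will look directly at young pavement cells and keep the lines with sharp filaments and little diffuse signal. I should confirm that the GFP peaks match an independent microtubule label. I also want untransformed plants alongside to check growth, twisting and cell shape, since shape is what I am trying to explain.

For the analysis, I will draw lines across necks and lobes, divide filament crossings by line length, and compare the two regions within each cell across several seedlings.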